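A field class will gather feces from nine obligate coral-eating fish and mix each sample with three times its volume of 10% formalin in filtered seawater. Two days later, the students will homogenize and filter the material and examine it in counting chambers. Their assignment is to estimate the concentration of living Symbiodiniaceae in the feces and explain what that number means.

**1. Why would a simple cell count fall short, and what should the class do?**

It would include symbionts that were dead before collection. The students should treat the filtrate with 0.16% trypan blue for five minutes, together with healthy and heat-killed controls fixed and kept the same way. Despite the formalin, cells that were alive when fixed stay golden-brown, and only those already dead turn blue.

**2. Suppose staining doubles the volume, and eight counts average 300,000 brown and 100,000 blue cells per milliliter. What follows?**

The live fraction is 300,000/400,000, or 75%. Fixative dilutes the feces fourfold and stain twofold, so live density is 300,000 × 8, or 2.4 million cells per milliliter. This fish supplies one of nine replicates, and any fish lacking brown cells supplies a zero.

**3. Does this show that those cells could start a culture?**

It does not, because color records one moment and growth must be demonstrated with unfixed material. The students should report 2.4 million per milliliter as their estimate of symbionts alive at fixation.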